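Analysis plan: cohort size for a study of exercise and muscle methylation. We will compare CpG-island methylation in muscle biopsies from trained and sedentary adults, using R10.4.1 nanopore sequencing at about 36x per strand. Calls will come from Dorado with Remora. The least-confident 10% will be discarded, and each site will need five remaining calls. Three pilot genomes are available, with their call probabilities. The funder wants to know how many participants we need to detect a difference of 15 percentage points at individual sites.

The usual power calculation thins Poisson coverage by 10% and finds that under 1% of sites are lost. It assumes that calls fail at random, whereas failures cluster at particular sites. We will provisionally budget for losing about a tenth of island sites, beyond ordinary coverage gaps. Deeper sequencing may recover few.

With one genome-wide threshold, we will tabulate total calls N and passing calls V per site and strand in each pilot. Filter dropout is count(N ≥ 5 and V < 5) divided by all sites in a context. We will report it for islands, GC bins and promoter classes, listing N < 5 separately.

For each candidate cohort size, we will simulate the 15-point difference using observed island values of V and between-person variation, keeping each site's values together across pilots. Untestable sites will count as missed detections.

Losses appear to favor unmethylated sites, so surviving averages may run high. We will also repeat the calculation excluding survivors with (N − V)/N > 0.10. The provisional allowance rests on limited evidence, and our pilot counts will replace it.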